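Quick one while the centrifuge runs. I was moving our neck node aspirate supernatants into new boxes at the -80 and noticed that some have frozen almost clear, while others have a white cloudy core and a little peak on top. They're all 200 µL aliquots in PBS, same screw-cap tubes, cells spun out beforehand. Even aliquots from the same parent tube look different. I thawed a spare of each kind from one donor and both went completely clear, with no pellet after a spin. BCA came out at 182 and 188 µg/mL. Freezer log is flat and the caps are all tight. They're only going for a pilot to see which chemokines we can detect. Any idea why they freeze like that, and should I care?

That's ordinary freezing behavior, and your samples are fine for the pilot.

An aliquot usually freezes from the walls inward, pushing dissolved air and salts into the remaining liquid. Tiny bubbles and fine crystals get trapped in the center and scatter light, giving the white core. Water expands as it freezes, so the last liquid is squeezed upward into a peak. Each tube supercools by a different amount and touches the rack differently, which is why even aliquots from one parent look different.

You've also done the useful checks. Both kinds thawed clear without a pellet, and 182 versus 188 µg/mL is about 3%, within normal BCA variation. There's no need to sort them by appearance or sacrifice any more spares.

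Finish reboxing on dry ice, since 200 µL warms quickly. On assay day, thaw on ice, mix gently but thoroughly because solutes concentrate unevenly during freezing, and give them a quick spin before pipetting.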